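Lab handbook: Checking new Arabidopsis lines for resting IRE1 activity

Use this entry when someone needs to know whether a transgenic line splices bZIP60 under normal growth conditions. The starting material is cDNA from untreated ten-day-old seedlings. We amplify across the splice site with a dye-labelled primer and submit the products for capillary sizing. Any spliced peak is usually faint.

1. Include genomic DNA replicates in the same PCR and run, matching unspliced input. Unspliced template alone can generate a spliced-size peak, probably through its double hairpin.
2. Check linearity with template dilutions, because a saturated unspliced peak inflates percentages. If it saturates, convert spliced areas to copies using a spliced RNA standard curve.
3. Subtract the genomic signal in matching units, since it can explain the entire faint peak.
4. Call a line positive only when its uncorrected signal exceeds the genomic mean by three standard deviations, because background varies between reactions.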